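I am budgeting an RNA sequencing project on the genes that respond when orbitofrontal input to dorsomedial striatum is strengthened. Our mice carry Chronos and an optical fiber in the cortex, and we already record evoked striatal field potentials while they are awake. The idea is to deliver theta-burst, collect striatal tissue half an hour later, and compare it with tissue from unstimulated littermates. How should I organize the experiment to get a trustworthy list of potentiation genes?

A pattern that potentiates synapses in a slice may work well in an awake animal or have virtually no effect, depending on the preparation. In yours, theta-burst will probably leave responses close to controls, as will 5 Hz, while sustained 60 Hz should produce marked depression. You could end up labeling genes that respond to light or spiking as potentiation genes. This forecast rests on little evidence, and experience elsewhere is mixed, so test it before paying for libraries.

1. Assign pilot mice to test pulses only, theta-burst, 5 Hz for 15 minutes, or 60 Hz for five minutes. For theta-burst, use four pulses at 50 Hz per burst and ten bursts at about 10 Hz, repeated ten times.
2. Find a power that evokes dependable responses, usually 8–30 mW. Probe with 15 ms pulses every five seconds for half an hour on each side of induction.
3. Take peak-to-peak amplitude over the 100 ms after each pulse. Use only electrodes whose baseline responses significantly exceed the amplitude in the 100 ms before it.
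4. Convert each minute to 100 × amplitude / mean baseline amplitude, and average to one trace per mouse.
5. Subtract the test-pulse group's change from each protocol's change to remove drift, and calculate confidence intervals across mice.
6. If theta-burst looks inert, confirm evoked spiking and depression after 60 Hz. Intraperitoneal cocaine at 20 mg/kg can check for acute enhancement in animals you will not sequence.
7. Record locomotion, which rises during 60 Hz and falls afterward.

Sequence only after a protocol passes, with test-pulse controls for comparison. If only 60 Hz passes, your project becomes one about depression. Its 18,000 pulses, against 400 for theta-burst, prevent you from separating dose from pattern, and field potentials alone cannot establish that the change is synaptic.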